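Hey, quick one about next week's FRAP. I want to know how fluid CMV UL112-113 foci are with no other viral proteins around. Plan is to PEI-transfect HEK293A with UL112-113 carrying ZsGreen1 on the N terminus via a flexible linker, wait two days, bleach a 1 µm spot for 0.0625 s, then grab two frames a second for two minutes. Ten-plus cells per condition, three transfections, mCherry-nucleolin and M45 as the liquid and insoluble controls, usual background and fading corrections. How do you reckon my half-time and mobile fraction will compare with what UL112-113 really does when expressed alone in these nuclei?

Let's put your timings beside the likely kinetics first. A liquid nuclear focus typically recovers over roughly seconds to tens of seconds. Your 0.0625 s bleach is much shorter, and half-second frames for two minutes cover that range. Sampling would only mislead if the half-time were below about a second or beyond roughly 30 seconds.

The bigger number is valency. ZsGreen1 is a tetramer, and UL112-113 already self-associates through its N-terminal region. The tag therefore bundles four sticky chains together and can bridge their native oligomers into a network. Fourfold mass alone would slow free diffusion only about 1.6-fold, but escaping from neighbours in a condensate requires several contacts to release together, which can slow exchange far more. Every chain carries the tag, there is no untagged protein to dilute it, and two days of overexpression should strongly favour assembly. A flexible linker won't prevent that. Nucleolin and M45 could both behave perfectly, because neither tests what this tag does to UL112-113.

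I reckon your half-time will be too long and your two-minute mobile fraction probably too low, making the foci look more gel-like than UL112-113 alone really is. The size of the bias needs a direct comparison. Before next week, swap in mNeonGreen or monomeric EGFP with the A206K substitution, keep the linker and imaging settings, and choose modestly expressing cells with foci comfortably larger than the bleach spot. If you run ZsGreen1 alongside, match focus size and expression as closely as you can, and use the monomeric fusion for your estimate.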